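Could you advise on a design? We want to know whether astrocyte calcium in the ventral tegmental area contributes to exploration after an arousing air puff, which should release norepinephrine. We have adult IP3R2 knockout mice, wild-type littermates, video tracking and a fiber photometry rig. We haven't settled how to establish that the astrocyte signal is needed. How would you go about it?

A test of necessity depends on actually removing the thing being tested, and your available tool removes just one of its possible sources. Where another source remains, an unchanged outcome may simply mean that the leftover signal was enough.

In young adult slices from this region, 10 μM norepinephrine can still activate about 90% of knockout somata, probably through other IP3 receptors. They give a sustained rise about a third the size of the large wild-type oscillations. Evidence is sparse, and natural release may behave differently, but normal exploration in your knockouts could falsely rule astrocytes out.

First express GCaMP6f in the astrocytes and establish that wild types respond to the puff. Don't take that for granted: for unknown reasons, slice results vary among labs from almost every soma responding to none obviously doing so at 40 μM. Next compare genotypes for peak, area and waveform, keeping a pre-stimulus baseline. Since photometry pools somata with processes, check both genotypes in slices too, with three minutes of 10 μM norepinephrine in TTX. If knockouts retain a signal, use astrocyte-specific α1 receptor knockdown for the behavioral test, and verify that it suppresses the response.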